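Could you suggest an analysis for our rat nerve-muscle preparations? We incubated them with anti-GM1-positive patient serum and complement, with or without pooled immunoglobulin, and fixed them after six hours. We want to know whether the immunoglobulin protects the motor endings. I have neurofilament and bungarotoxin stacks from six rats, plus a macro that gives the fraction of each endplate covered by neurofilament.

Six hours may be too soon for damaged neurofilament to clear, so your macro could count stained fragments as surviving nerve. This is uncertain in rats, so first compare injured and uninjured preparations. If fragments remain, select at least 100 endplates per preparation by bungarotoxin alone and classify them blind, through the stack, as continuously branched, fragmented or absent. Make your main outcome 100 × continuously branched / all scored, with rats as replicates. Count every fragmented ending as injured, even when it covers the endplate well.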